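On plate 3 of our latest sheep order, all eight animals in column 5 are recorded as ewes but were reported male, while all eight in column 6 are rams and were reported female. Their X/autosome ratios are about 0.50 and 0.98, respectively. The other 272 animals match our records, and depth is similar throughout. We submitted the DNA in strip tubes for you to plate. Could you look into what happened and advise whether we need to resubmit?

The strips for columns 5 and 6 were almost certainly swapped, and you probably won't need to resubmit. Ratios of 0.50 and 0.98 are clean male and female results, and two exactly reversed columns point to a handling error. The data alone can't show whether it happened when the strips were filled and labelled or during our processing.

I suggest we resolve it in this order:

1. We check your manifest against our plating records, index assignments and any retained strips. Please send your filling sheet and any photos of the tubes.
2. We compare the reads with any existing SNP genotypes for these animals or their parents. This matters because a swapped strip could also have been turned end to end, which sex can't reveal.
3. If identities remain uncertain, we genotype your stock DNA or fresh tissue on a parentage panel and match that to the reads. One end animal from each strip would establish the swap and orientation, though I'd test all 16 if breeding decisions depend on them.

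Once identities are confirmed, we can relabel the files and reissue the report without resequencing. Please hold those 16 out of your analysis until then, and carry on with the other 272. For future orders, number each strip, mark tube 1, and vary the pattern of sexes between strips so that reversals show up too.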